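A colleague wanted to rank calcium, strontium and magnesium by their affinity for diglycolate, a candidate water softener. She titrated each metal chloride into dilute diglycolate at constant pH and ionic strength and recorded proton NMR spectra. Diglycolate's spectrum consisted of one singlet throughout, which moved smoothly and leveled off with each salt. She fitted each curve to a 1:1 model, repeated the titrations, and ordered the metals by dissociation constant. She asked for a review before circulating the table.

Her analysis is appropriate. Rankings from shift titrations need extra scrutiny when a molecule offers several proton signals, because these can give different apparent Kd values, especially if some shifts are small or nearly linear. The order may then depend on which signal was followed. Here all the observable protons contribute to one singlet, and that same singlet reports on every metal. There is no choice of probe to influence the order and nothing to pool.

She should keep fitting δ = δ₀ + Δδmax·f, where the bound fraction is f = [S − √(S² − 4PL)]/(2P). Here P is total diglycolate, L is total metal, and S = P + L + Kd. Because her curves level off, the fits can separate Kd from the limiting shift.

After the usual look at the residuals, she can list the metals from lowest Kd to highest, with confidence intervals from her repeats. Any pair whose difference lies within its uncertainty should be marked as unresolved. The table is then ready to circulate.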